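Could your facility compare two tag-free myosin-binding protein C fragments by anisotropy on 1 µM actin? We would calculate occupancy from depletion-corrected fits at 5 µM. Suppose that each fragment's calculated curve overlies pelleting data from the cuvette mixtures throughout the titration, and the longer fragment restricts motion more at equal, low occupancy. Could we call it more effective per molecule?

Interference from purification tags would be the usual objection, but your fragments have none. What catches my eye is the use of constants from one actin concentration at another. That misleads when real binding departs from the calculated curve: one construct can bind about half the expected amount, and so seem half as effective, even while its relative conforms.

In the outcome you describe, however, both curves agree with binding in the actual spectroscopy mixtures over the full range. Extrapolation is acceptable once verified for each construct in that way. So yes, you could call the longer fragment more effective per bound molecule. Send the samples, and we will use your calculated occupancies as they stand.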